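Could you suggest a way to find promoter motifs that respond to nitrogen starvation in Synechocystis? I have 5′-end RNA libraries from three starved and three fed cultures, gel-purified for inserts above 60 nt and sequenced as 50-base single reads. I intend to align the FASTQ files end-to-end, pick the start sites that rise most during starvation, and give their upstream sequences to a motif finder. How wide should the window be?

About 50 upstream bases will do initially, but secure the site list first. Despite your gel, perhaps half the reads could run into 3′ adapter and fail alignment, hiding promoters with short products. Measure that fraction, trim only 3′ ends, and align everything. For leftovers, try exact 5′ prefixes, dropping one base per round down to about 15 nt. Count starts by insert length, calling an insert short only when adapter follows. Then search for motifs separately at short-insert and full-length sites, since these may be different sets of promoters.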